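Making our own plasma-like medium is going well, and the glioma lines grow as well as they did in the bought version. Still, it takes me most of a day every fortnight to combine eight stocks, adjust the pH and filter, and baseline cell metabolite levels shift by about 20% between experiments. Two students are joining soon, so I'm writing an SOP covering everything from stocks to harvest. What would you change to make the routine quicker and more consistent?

I'd make the stocks in large lots every three months or so and freeze them in single-batch aliquots, so the fortnightly job becomes about an hour of thawing, mixing and filtering. I'd also fix the time between the last feed and harvest, which is a likelier source of your 20% shifts than the recipe, because physiological nutrient levels run down quickly.

I'd put these steps in the SOP:

- Combine stable, compatible stocks into two or three concentrates stored at −80 °C, checking a trial aliquot for precipitation. Keep glutamine and pyruvate separate, along with stocks needing acid or base, such as cystine and urate. Keep concentrated calcium away from phosphate and bicarbonate.
- Mix in a fixed order, adding bicarbonate last. Record the usual acid or base volume so that pH adjustment becomes one addition and a check. Use a 0.22 µm PES bottle-top filter, refrigerate in the dark and use within two weeks.
- Reserve one lot of supplements or dialysed serum, and freeze a sample of every medium batch.
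- Specify seeding density, a passage window and harvest at 60 to 80% confluence. Feed daily with a fixed, generous volume, and again at a set time, say four hours, before extraction. Serum-free, patient-derived glioblastoma monolayers can use up the glutamate within about three hours, though not all cultures do. Check your medium at one, two and four hours, and harvest earlier or use more medium if you need glutamate still present.
- Harvest one plate at a time. Rinse in ice-cold saline for under ten seconds, then add 80% methanol at dry-ice temperature containing internal standards. Normalise to counts from sister wells.
- Include an aliquot of one pooled reference extract in every analytical run.

Before finalising it, rerun stored extracts from several experiments together. If the shift disappears, it was analytical. If all metabolites move together, look at counting and extraction, and if only some move, compare feeding times and medium batches. Some variation will remain, so keep controls within each experiment.

Have each student harvest sister plates alongside you once, as this quickly exposes the steps you forgot to write down.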